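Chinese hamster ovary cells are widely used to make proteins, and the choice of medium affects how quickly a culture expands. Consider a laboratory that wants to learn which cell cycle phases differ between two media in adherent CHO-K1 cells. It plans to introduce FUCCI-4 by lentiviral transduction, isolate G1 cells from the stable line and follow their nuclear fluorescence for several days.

A timing reporter should leave the cycle undisturbed, and the unmodified plasmids put that at risk. H1-Maroon1 may slow proliferation in transduced human U2OS cells, while Cdt1, SLBP and Geminin alone identify all four phases in U2OS and MCF7. Removing the marker costs little and is therefore the default for a new hamster line as well.

Before producing virus, cut the mTurquoise2-SLBP vector with EcoRI, purify the backbone on a gel, recircularise it and confirm the junction by sequencing. Set any antibiotic doses from CHO-K1 kill curves. Compare cell counts with the parent over three to four days, and review viral dose, selection and the remaining reporters if growth is slower.

Allow at least 48 hours between splitting and sorting. Define G1 by low Geminin, low Cdt1 and moderate SLBP. Reject the tempting cells that are brightest in both Cdt1 and SLBP, since their counterparts in U2OS and MCF7 bear markers of quiescence or senescence.

Finally, segment nuclei on the three channels merged. This loses nuclei during cytokinesis, so inspect each track across division before comparing the two media.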